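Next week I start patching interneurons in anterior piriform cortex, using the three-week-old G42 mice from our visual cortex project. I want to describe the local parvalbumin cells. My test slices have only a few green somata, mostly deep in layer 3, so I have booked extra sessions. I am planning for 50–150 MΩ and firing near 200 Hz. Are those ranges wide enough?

Sparse, deep labeling can mean that a line marks a different cell type, so widening neocortical ranges will not do. Expect piriform G42 cells to be adapting, with roughly 450 MΩ resistance, 1.0 ms spikes and a 70 Hz maximum. Use 5–10 pA steps, since 10 pA moves them about 4.5 mV. The evidence is limited, so check by patching green neocortical cells in the same slices, which should remain fast-spiking. To describe piriform parvalbumin cells generally, use PV-Cre. Whether your green cells even contain parvalbumin needs staining.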